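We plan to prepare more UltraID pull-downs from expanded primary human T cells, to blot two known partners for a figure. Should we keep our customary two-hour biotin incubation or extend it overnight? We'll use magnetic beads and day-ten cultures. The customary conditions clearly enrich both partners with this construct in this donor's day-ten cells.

A customary exposure makes me ask what it was established on, because one tuned to an easy target can leave a harder one looking unresponsive. In malaria parasites, a drug dose that lets detergent release one cytosolic protein can leave another behind, for unknown reasons. Likewise, UltraID's cell-line pulse of 50 µM biotin for 10 minutes can fail in expanded T cells, which may need 500 µM and hours.

That error requires a difference between the system that set the conditions and the one being tested. You have none, since the construct, cells and partners all match. Keep your two hours, in normal medium, and wash and capture as usual. Going overnight could just add background.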